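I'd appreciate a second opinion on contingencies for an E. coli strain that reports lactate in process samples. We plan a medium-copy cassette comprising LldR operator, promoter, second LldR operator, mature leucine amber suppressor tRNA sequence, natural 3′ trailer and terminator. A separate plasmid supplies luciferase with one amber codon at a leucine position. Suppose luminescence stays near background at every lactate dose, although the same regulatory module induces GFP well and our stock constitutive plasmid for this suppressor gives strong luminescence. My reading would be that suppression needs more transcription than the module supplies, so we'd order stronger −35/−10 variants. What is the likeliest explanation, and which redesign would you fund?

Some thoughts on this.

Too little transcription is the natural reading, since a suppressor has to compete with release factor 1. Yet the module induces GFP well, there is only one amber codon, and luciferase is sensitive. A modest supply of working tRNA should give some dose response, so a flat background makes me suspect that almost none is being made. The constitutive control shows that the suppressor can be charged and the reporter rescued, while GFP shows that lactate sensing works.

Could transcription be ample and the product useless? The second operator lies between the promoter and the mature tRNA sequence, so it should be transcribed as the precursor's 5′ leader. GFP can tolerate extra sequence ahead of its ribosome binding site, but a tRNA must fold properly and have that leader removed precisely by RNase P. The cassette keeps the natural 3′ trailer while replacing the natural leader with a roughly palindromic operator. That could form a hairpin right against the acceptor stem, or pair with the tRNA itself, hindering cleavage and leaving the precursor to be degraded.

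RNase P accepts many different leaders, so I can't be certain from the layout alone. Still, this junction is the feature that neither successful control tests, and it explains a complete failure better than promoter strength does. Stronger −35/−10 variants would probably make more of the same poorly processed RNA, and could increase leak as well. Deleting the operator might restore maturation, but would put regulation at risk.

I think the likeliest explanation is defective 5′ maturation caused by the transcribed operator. Can the operator stay in the DNA and still be kept off the tRNA? Borrowing the stock plasmid's leader is tempting, but that plasmid only shows that its precursor is processed with no operator attached. GFP never needs a precise 5′ end at all. Both controls would stay bright even if the operator spoiled the borrowed leader too, so neither gives me grounds to rely on RNase P a second time.

A self-cleaving ribozyme avoids that dependence. A hammerhead placed after the second operator would cut itself off the tRNA, taking all the upstream sequence with it. The details are standard design practice: its 5′ arm should be complementary to the tRNA's first several bases, and cleavage must fall immediately before the first nucleotide. Any spacer or restriction scar there would become a new extension.

I'd therefore fund operator, promoter, operator, hammerhead, mature tRNA, trailer and terminator, with the −35 and −10 elements left alone. I'd order the same cassette with an inactivating point mutation in the ribozyme as well, since inserting that much RNA could change folding or stability by itself.

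If the extension is what disables the suppressor, lactate should raise luminescence from the cleaving version while the inactive one stays near background.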